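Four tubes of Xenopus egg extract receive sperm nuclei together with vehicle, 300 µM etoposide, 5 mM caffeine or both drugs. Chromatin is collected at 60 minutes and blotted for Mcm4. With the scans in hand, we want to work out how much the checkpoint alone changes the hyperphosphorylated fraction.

Mcm4 phosphorylation reflects opposing rates, k for Cdc7 and p for phosphatase. In a simple steady state, k(1 − f) = pf, so the phosphorylated fraction is f = k/(k + p).

With Cdc7 in excess, checkpoint-driven increases in p barely change f. However, time-zero etoposide traps topoisomerase II on decondensing chromatin, stunts nuclei and reduces bound Cdc7, lowering k without the checkpoint. Caffeine-reversible loss therefore probably requires both changes.

To preserve k, repeat with etoposide added about 30 minutes after sperm. Findings elsewhere are mixed, so check Cdc7 under both schedules.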